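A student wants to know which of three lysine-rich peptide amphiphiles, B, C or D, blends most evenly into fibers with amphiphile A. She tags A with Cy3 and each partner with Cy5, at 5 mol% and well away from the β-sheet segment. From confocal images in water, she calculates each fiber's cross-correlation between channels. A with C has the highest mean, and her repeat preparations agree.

**Can she conclude that C mixes best?**

Not yet. Even sparse, distant dyes can alter the correlation's mean and distribution, unequally across pairs. Repeats reproduce that bias.

**How can she check?**

The bias has no established size, so she should image every pair with dyes reversed, keeping the distributions separate. Reordering, or shifts rivaling the gaps between pairs, rules out ranking from images.

**What should decide the order?**

She should rank unlabeled mixtures qualitatively, requiring two signs of mixing to agree: circular dichroism departing from the composition-weighted pure signals, and converging hydrogen/deuterium exchange kinetics for the two monomers.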